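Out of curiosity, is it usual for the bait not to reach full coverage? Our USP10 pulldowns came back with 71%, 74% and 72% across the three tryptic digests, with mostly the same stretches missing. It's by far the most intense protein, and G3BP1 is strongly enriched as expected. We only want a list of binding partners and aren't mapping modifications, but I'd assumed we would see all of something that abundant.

Yes, that's entirely normal, and 71 to 74% is good coverage for a tryptic digest.

Trypsin cuts after lysine and arginine, so some regions yield peptides that are too short to identify uniquely or too long to detect well, with roughly 7 to 30 residues being the useful range. Others ionise poorly, are lost during chromatography or carry modifications that the search didn't include. Abundance does little to overcome those limits, which is why the same stretches go missing each time. A second protease would fill some gaps, but you don't need that for a list of partners.

With USP10 dominating, consistent coverage and G3BP1 strongly enriched, your pulldowns look to have worked. Go ahead and rank the partners by enrichment over your negative control.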